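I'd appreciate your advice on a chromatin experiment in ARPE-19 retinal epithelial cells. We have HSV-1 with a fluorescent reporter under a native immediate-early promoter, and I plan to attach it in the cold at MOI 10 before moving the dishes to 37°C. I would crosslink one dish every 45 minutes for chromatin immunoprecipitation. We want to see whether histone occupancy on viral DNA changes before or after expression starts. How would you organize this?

First find out whether 45 minutes can separate those stages. In Vero cells, synchronized entry still leaves reporter onsets scattered across more than three hours. A similar spread in your dishes would put "before" and "after" into the same chromatin sample.

The most promising adjustment is 39°C. It sharpens onset in Vero cells at MOI 20 with the heat-responsive CMV promoter, but it is unproven for your cells, dose and promoter.

Bind at MOI 10 for an hour at 4°C, then rapidly bring replicate wells to either 37°C or 39°C and keep them there. Carry mocks on the same schedule, since warming can itself affect the host. Take pictures every ten minutes and record when each cell lights up.

Should nearly all infected cells start within 45 minutes of one another at 37°C, keep your plan. Should only the warmer wells qualify, move to 39°C after single-cell RNA staining confirms a more uniform start to native transcription, as extra brightness can be deceptive. If neither route succeeds, crosslink at intervals wider than the spread you measured.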